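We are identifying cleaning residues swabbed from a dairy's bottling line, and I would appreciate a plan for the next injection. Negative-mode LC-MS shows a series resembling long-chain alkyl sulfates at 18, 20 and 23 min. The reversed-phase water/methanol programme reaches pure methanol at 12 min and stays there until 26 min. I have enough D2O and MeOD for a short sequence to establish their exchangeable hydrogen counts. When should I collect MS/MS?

Collect it for all three from 10 min until beyond 23 min, and search equally widely when matching peaks. Your residues combine a charged head, a greasy tail and elution during the hold. Such compounds can advance by up to roughly 10 min in deuterated solvents, so windows copied from your first run may record nothing. The likeliest place is a cluster of narrower peaks at 12–15 min, although they might remain where they were. The effect has not been widely verified, so spend one injection on an alkyl sulfate whose normal retention you know.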